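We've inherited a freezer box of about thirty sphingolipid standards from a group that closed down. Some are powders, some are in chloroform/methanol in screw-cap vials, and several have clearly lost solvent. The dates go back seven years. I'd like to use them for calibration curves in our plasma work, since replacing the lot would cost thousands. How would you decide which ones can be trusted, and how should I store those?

I'd keep the powders once they pass a purity check, and treat every solution as having an unknown concentration. Most sphingolipids survive seven years frozen, but even a full-looking vial may have evaporated or been topped up.

Start with only those your plasma panel needs. Discard anything with an ambiguous label, discoloration or a degraded cap liner. Unopened ceramide, sphingomyelin and simple glycolipid powders are the best bets. Be more wary of free sphingoid bases, unsaturated acyl chains and sphingosine-1-phosphate, which is difficult to redissolve. Vials that lost solvent remain useful for retention times and tuning, but refilling to the old level won't make them calibrators.

Warm each vial to room temperature before opening, and sonicate solutions to recover anything deposited on the glass. Check identity and purity by full-scan LC-MS, looking for oxidation and deacylation products. A heavily loaded TLC lane stained with primuline is a cheap additional screen.

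Then establish concentration. Weigh powders only if you have a microbalance or several milligrams. A phosphate assay works for pure sphingomyelins. For the rest, buy or borrow one fresh quantitative standard per class, and compare in triplicate using the same internal standard. I'd accept agreement within 10 to 15% for the identical species, and reassign the concentration of clean stocks that miss. Different chain lengths respond differently, so those comparisons are only approximate. NIST SRM 1950 plasma provides a useful overall check against published consensus values. For regulated or clinical work, buy certified calibrators.

Store powders desiccated at −20 °C or below. Divide verified solutions into single-use amounts in glass vials with PTFE-lined caps, dry under nitrogen and record the nanomoles per vial, so evaporation no longer matters. For working solutions, weigh the closed vial after each use and again before the next, which reveals solvent loss before it affects a curve.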